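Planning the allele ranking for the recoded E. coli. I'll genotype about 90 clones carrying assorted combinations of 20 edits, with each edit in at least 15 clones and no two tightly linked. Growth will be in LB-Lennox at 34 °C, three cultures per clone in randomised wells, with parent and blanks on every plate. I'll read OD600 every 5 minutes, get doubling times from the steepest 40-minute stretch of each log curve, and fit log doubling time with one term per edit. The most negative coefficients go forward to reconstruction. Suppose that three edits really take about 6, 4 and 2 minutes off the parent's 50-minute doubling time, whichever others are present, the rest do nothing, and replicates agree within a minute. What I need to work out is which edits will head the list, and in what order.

Each edit's effect has to pass from cell division into turbidity, then into a slope, and finally into a coefficient. At the slope step, choosing the steepest window can favour noise near the blank and make doubling times too short. To reorder your edits, that bias would have to track genotype and approach two minutes. With nine readings per window, randomised wells and replicates agreeing within a minute, that is unlikely.

At the regression step, an effect could leak into a neutral edit that often accompanies it. However, none are tightly linked, and you fit all twenty together across about 90 clones. With at least 15 carriers each, uncertainty should be roughly a few tenths of a minute per edit. Savings that add in minutes are not perfectly additive in logs, but between 50 and 38 minutes the mismatch is much smaller than the gaps between effects.

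Expect the 6-minute edit first, the 4-minute edit second and the 2-minute edit third. Their natural-log coefficients should be roughly −0.13, −0.08 and −0.04, slightly more negative where they often occur together. The other seventeen should cluster near zero, leaving those three to go forward to reconstruction.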